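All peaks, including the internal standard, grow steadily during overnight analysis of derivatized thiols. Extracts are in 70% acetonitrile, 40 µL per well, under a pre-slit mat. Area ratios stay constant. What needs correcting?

Solvent is almost certainly evaporating through the pre-slit mat, concentrating the analytes and internal standard together. The constant ratios show that the internal standard is compensating, so your results should stand, provided QCs pass and the peaks remain within the detector's linear range.

Replace the mat with a pierceable foil heat seal compatible with acetonitrile and your needle, and seal promptly. Cool the tray to 4 to 10 °C and, if possible, increase the fill to 100 µL or more. Foil does not reseal, so give repeated QC injections separate wells. Without a sealer, use an unslit mat or capped vials with inserts, or load shorter batches.

If the separation is reversed phase and sensitivity allows, adding 80 µL of aqueous mobile phase to each 40 µL extract reduces proportional losses and often sharpens early peaks. Treat calibrators identically. For HILIC, keep the acetonitrile high.

To confirm the fix, weigh solvent-filled plates with the old and new seals before and after a night in the autosampler. If areas still climb without any weight loss, check injector delivery and detector drift using a freshly opened standard. Inspect the last wells of your existing runs too, since a falling level can eventually make the needle draw air.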